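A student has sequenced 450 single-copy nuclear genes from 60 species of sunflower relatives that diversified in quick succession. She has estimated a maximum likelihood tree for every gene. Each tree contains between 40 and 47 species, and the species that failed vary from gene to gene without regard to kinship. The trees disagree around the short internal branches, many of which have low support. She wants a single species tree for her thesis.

**1. What is the usual method, and where does it fail?**

Hybrid weighted ASTRAL discounts unreliable quartets and usually improves accuracy. However, when scattered absences reach roughly 80% of species per gene, it can fall behind unweighted ASTRAL-III. Such data call for Asteroid and unweighted ASTER alongside ASTRAL-III, which itself can falter above 90%. Loci confined to particular clades favor support-weighted ASTRID instead.

**2. Does either exception apply to her genes?**

Neither does. With 40 to 47 of 60 species present, each gene lacks only 22–33%, and the failures do not follow clades. That lies within the range of about 20–60% random absence where weighting has the advantage, so she should use hybrid weighted ASTRAL.

**3. How should she run it?**

She should keep the weak branches, calculate aBayes supports, and rescale each value s to (3s − 1)/2. She then supplies all 450 trees with their supports and branch lengths. Weighted ASTRID offers a quick second opinion, and she should flag any clades on which the two disagree.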